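An early difference can disappear while an experiment is still running, because one group recovers or the other catches up. A late measurement then understates it.

Immunologists see this when comparing T cell receptors through a surface marker of activation. The marker levels off, giving a sluggish receptor time to match a sensitive one by morning. They get a fairer comparison after about four hours.

Pharmacologists see it when digesting certain lipid formulations in a vessel. Drug abruptly leaves the watery phase, possibly because the first digestion products exceed what the medium can carry, and then some returns. Sampling at five minutes catches a dip that the endpoint hides.

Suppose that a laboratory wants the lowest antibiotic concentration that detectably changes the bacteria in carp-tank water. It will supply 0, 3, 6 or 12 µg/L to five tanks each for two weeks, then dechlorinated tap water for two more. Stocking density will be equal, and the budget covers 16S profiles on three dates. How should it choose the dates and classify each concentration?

The parts match as follows.

- The concentrations correspond to receptors of different strength.
- The community shift corresponds to the temporary dip.
- Washout corresponds to the wait for the endpoint, with water exchange probably doing the erasing.

A threshold taken from washout samples would therefore tend to be too high, making active concentrations seem inert. The parallels might suggest sampling almost immediately, but here that could raise the threshold too.

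At low doses, the water's shift can take two weeks to become clear. It can then fade within one week of clean water, even while skin remains altered. Sequence the pre-dose baseline, the last exposure day and washout day seven. Set the threshold from the last exposure day, using Bray–Curtis PERMANOVA against same-day controls and reading effect sizes alongside p values. Classify washout water separately, calling it disturbed only where excess divergence remains.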